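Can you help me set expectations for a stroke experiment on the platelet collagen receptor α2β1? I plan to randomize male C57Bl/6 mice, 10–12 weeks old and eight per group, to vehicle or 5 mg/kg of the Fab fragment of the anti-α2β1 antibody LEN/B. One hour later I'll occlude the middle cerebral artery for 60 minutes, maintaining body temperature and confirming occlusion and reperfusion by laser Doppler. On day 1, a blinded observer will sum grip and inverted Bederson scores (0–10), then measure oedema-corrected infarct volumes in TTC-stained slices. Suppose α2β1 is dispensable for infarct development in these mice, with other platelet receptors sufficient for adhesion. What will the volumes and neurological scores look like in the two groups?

The reagent most able to do something beyond its intended job is the antibody. Intact antiplatelet IgG can cross-link receptors, engage Fc receptors and clear platelets, any of which could alter a stroke. A monovalent Fab lacks the Fc region and cannot cross-link its target, removing the main routes to such effects. Aggregates or endotoxin could restore some activity, but are unlikely to matter in a properly purified preparation. An independent effect would need to shift infarct volume by roughly a quarter or more to show clearly with eight mice per group, and nothing here suggests one that large. Binding to α2β1 on other cells, such as endothelium, is covered by the premise that the integrin is dispensable.

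The routine materials also have effects. The filament injures endothelium and may expose collagen, anaesthetic influences blood pressure and ischaemic tolerance, and the injected buffer adds fluid. These are shared between groups, however, and would need to interact with α2β1 blockade to create a difference. GPIb, GPVI and other integrins still support platelet adhesion, while temperature control and Doppler monitoring cover the main procedural disturbances.

Finally, TTC reports dehydrogenase activity, so infiltrating cells can colour dead tissue, and swelling can inflate the lesion. At one day the infarct is normally well demarcated, infiltration is too limited to conceal it, and oedema is being corrected.

Both groups should therefore develop substantial striatal and cortical infarcts of similar size, as a rough estimate 60–100 mm³ depending on the filament and collateral supply. Neurological scores should show similar moderate deficits, roughly in the middle of the 0–10 scale, with higher scores meaning better function. Individual values should overlap broadly, with no significant difference expected in either measure.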